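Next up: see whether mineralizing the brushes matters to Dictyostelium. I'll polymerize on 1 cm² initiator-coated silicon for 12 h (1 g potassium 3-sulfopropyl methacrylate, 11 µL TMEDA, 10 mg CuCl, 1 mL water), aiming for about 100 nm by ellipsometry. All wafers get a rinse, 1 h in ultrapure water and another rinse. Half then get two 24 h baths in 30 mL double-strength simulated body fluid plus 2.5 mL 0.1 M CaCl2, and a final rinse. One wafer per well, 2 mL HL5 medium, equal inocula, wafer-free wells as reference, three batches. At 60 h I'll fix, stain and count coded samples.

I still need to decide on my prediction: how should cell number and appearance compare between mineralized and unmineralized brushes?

Sulfonate brushes are cation exchangers, so they could hold some catalyst copper through the water washes. How much could reach the cells? A 100 nm dry film on 1 cm² is roughly 13 µg of polymer, or about 50 nmol of sulfonate. Even with every site paired with Cu²⁺, that is about 25 nmol of copper, giving roughly 13 µM if it all entered 2 mL of medium. The real load should be lower, since potassium outnumbers copper about 40 to 1 during polymerization, and the mineralization baths will displace more. HL5's peptone and yeast extract also bind copper, and Dictyostelium is fairly copper tolerant. Even that ceiling is too low to be likely to affect growth, so the washes stay as planned.

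That leaves the surfaces themselves. Neither the sulfonate polymer nor calcium phosphate should be toxic. Axenic amoebae feed on the medium and need no anchorage to divide, so a modest difference in adhesion should barely affect multiplication. At roughly 8–12 h per doubling, 60 h allows about five to seven doublings in every well, unless the cultures reach saturation first.

Prediction: cell numbers will be similar with mineralized and unmineralized brushes, and close to the wafer-free reference. Cells on both should look like normal vegetative amoebae, with irregular outlines and pseudopods, and no excess rounding or lysis. I expect mineralization to make little or no difference across the three batches.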